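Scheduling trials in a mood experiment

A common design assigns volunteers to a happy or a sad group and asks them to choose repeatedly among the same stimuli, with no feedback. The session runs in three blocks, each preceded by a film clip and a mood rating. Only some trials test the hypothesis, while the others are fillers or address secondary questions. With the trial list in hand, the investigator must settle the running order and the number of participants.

Place the critical trials in the first block, with only essential fillers, and let any overflow open the second. Fresh clips can keep moving mood ratings while their influence on choices shrinks sharply, so an even split over three blocks may lose a third to a half of the effect.

To cost a schedule, calculate R = Σ w_b × λ^(b−1), where w_b is the share of critical trials in block b and λ is the fraction of the effect retained per block. Required sample size scales roughly as 1/R². For planning values of λ from 0.7 to 0.45, equal thirds need about two to three times as many participants.

Preregister the first-block group contrast as the primary test, and expect late secondary trials to understate mood effects.

The evidence for this decline is limited and its cause is unknown. Plot pilot group differences in choices by block and by position within blocks, especially if blocks exceed about 30 trials. Spread the critical trials if that effect is stable or its time course is your question.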